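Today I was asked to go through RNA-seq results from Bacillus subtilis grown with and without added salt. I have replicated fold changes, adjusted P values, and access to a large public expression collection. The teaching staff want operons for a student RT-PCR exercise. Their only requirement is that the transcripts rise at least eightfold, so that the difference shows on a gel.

Do I need to allow for how variable these genes generally are? I would if the question were which pathways respond unusually strongly, since habitually variable genes crowd constrained ones out of a fold-change ranking. In that case I would estimate plasticity from the public collection and regress it out.

Here, though, the actual size of the change is the goal. An eightfold rise shows equally well however often that gene responds elsewhere. I'll keep significant genes with log2 fold change of at least 3, sort them unadjusted, and group them by operon.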